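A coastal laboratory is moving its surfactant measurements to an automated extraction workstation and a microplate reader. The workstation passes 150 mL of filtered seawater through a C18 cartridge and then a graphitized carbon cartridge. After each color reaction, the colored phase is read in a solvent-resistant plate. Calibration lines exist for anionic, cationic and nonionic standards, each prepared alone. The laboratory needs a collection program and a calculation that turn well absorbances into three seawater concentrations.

Start with what produces the absorbance. For a surfactant alone, A = A_blank + mC, where m is the calibration slope. In a mixture, the cationic assay behaves more like A = A_blank + fmC, where f falls as anionics increase, probably because the opposite charges pair and block dye binding. A severalfold anionic excess can push f near zero. Cationics also add color in the cobalt thiocyanate assay for nonionics. Both effects arise before the plate is read.

Now consider the extracts. C18 mainly yields anionics, carbon mainly yields cationics, and both yield nonionics. One shared vial would reunite the interfering classes. Amounts of surfactant add, but their color responses do not, so the addition must follow the measurement.

1. Program the workstation to collect the C18 flow-through and then load it onto carbon.
2. Elute each cartridge into its own vial with 8 mL of acetonitrile.
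3. Dry under nitrogen and redissolve in measured volumes of ultrapure water, V₁ and V₂, about 4 mL each.
4. Because separation is partial, assay both extracts for all three classes. Use 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics, or volumes matching your calibration, with procedural blanks for each cartridge.
5. Calculate C = D × (A − A_blank)/m, where D is any dilution beyond that of the standards.
6. Each extract holds an amount CV, so each class has a seawater concentration of (C₁V₁ + C₂V₂)/V_sample.

To test whether f is near one, spike a replicate of each extract with cationic standard. Poor recovery suggests continued masking. Distrust nonionic values wherever cationics are comparably concentrated in the same extract.

Finally, process a mixed standard in salt water and report its recoveries, since over half the cationics may be lost. The size of these effects is known for only a few model surfactants, so borrowed correction factors are unsafe.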